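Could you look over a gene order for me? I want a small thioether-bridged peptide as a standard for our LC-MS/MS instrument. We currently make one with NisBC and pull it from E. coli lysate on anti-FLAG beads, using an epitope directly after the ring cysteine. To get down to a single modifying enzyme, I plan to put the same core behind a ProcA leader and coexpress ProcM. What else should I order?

Order an HA version of the core as your first choice, and run the FLAG version beside it. Your purification tag is part of what the synthetase must accept. Highly charged FLAG can prevent cyclization by ProcM even with the correct leader and a core that NisBC handles well, and the more neutral HA can rescue it. Purify each on matching beads, check for 18 Da lost per dehydration, and establish the ring by fragmentation, since closure changes no mass. Support for this swap is limited, so let your spectra decide.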